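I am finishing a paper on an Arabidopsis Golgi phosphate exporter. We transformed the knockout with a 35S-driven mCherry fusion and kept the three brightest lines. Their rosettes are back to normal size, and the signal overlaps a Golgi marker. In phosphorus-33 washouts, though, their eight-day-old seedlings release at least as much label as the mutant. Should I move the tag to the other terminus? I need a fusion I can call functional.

Change the promoter before moving the tag. Your brightest lines may contain a fully active protein, a little of which reaches the cell surface and lets phosphate out. That can match the knockout's loss, which apparently occurs by secretion. Neither normal rosettes nor Golgi overlap rules this out.

1. Put the same fusion under its native promoter in the knockout. Keep two or more lines and measure transcripts relative to wild type.
2. Assay these with wild type, knockout and your 35S lines. Label for about two hours, rinse cold, and transfer to unlabeled phosphate. Report medium counts / (medium + seedling counts).
3. Repeat with sulfate to check for general leakiness.
4. Image both sets of transgenics at identical settings with a cell outline stain, looking specifically for a weak rim.
5. Express the 35S construct transiently in wild-type leaves against empty vector. Extra release there is a gain of function.

Call the fusion functional if the native-promoter lines have wild-type efflux. A rim plus phosphate-specific loss in the 35S lines suggests surface export, but write "probably", since neither measures that transport directly.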